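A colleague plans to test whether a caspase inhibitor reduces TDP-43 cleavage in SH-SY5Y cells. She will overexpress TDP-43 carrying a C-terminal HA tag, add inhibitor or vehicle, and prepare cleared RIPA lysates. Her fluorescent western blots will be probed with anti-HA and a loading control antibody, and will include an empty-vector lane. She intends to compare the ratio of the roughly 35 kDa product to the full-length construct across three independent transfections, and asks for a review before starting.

The plan is sound. A blot of this kind needs extra thought when the target is the scarce endogenous fragment and detection depends on an antibody to TDP-43 itself. In SH-SY5Y RIPA lysates, Abcam ab57105 shows a faint 35 kDa band that Proteintech 10782-2-AP does not reliably detect, although both show full-length protein. That evidence is limited and results vary between labs, so anyone measuring the endogenous fragment should compare both on their own lysates with a knockdown control.

Her signal, however, comes from the HA tag. The full-length construct and its C-terminal fragments all carry that tag, and neither TDP-43 antibody takes any part in detecting them. Whatever causes the difference between those antibodies, comparing them would tell her nothing about her blot. She can follow the ordinary procedure.

1. She should split each transfection between vehicle and inhibitor, so that the paired samples start with similar expression.

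2. She should load equal amounts of protein, keeping each pair on the same gel with the empty-vector lysate.

3. After transfer, she should probe for HA and the loading control. The empty-vector lane will reveal any bands unrelated to the construct, and the tag will make her products run slightly above their untagged sizes.

4. She should measure each band from an unsaturated scan, subtract local background, and check that the strong full-length signal does not extend into the fragment's region.

5. She should divide the fragment by the full-length construct, and also report each against the loading control so that a change in expression is visible.

6. She should compare inhibitor with vehicle within each transfection, treating the transfections as her replicates and describing the result as cleavage of the tagged construct.

I recommend that she go ahead with anti-HA as planned, with no added comparison of TDP-43 antibodies.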